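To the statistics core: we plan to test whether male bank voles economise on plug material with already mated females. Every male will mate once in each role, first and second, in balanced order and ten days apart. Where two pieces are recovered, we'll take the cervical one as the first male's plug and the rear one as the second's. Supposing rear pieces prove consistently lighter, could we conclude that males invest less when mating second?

Depletion from the earlier trial is the obvious objection, but ten days' rest and a balanced order deal with that.

I am more concerned that the identity of each producer is inferred from a fracture. Materials laid down one after another can join, and nothing obliges them to part again along the join. Whatever ends up on the wrong side is subtracted from one source and added to the other, so it counts twice in the difference between them.

In bank voles, the direction is known: some of the second male's material can remain in the cervical piece, along with the first male's. That makes the second male look sparing and inflates what the first has left in place. You could get your predicted result from males who deposit identical amounts in both roles.

Lighter rear pieces therefore wouldn't establish reduced investment. However neat the split, it need not divide one male's plug from the other's, and we have no correction factor to apply. Please send us piece masses, positions and totals, with both individual masses coded as missing for suspected mixtures, and a count of those exclusions. You can estimate each male's usual plug size from a separate single mating after at least a week's rest. Report that as his baseline, and state that the amount he contributed to a mixed plug is unmeasured.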